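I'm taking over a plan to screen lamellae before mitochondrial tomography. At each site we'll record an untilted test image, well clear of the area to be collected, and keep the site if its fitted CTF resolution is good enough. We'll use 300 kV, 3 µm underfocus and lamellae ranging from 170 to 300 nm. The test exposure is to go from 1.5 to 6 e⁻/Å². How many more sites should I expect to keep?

Anyone would ask about burning the targets, but the test exposures fall well away from them. I'm more interested in the attempt to rescue a depth-averaged measurement by collecting more of it. That works if the missing detail is present but faint. If contributions from different levels have wiped it out between them, I only become surer of what remains.

For us the detail is the outer Thon rings, and the levels are slices of cytoplasm, each at its own defocus. That spread is probably why thick sites fit poorly. Those near 300 nm are the likeliest to fail now, and they'll be just as thick under four times the dose. If I promise a bigger yield, we'll end up with booked hours and too few sites to fill them.

So my forecast is few extra sites, if any. From about 1 to 9 e⁻/Å², untilted lamella images gain in confidence score, but their fitted resolution hardly moves and follows local thickness. I mustn't let the nicer scores talk me into keeping rejected sites.

I'll propose thinner milling. First I'll measure thickness in our earlier tomograms and plot it with the fitted resolution of each image taken normal to the lamella. That should show how thin we need to go and roughly what yield to hope for. As it's only a correlation, I'll check on the first new batch, at unchanged dose, that thickness has fallen and more sites pass.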